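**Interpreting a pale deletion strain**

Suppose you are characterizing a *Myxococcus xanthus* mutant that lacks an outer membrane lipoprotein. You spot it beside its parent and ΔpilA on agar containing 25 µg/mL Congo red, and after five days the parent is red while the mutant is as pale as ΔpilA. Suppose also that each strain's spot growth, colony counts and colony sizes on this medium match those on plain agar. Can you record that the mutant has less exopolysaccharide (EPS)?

Yes. This pattern is reasonable evidence of reduced EPS.

A pale spot becomes misleading when the dye holds back the strain being scored. That happens with the *M. xanthus* protein-sorting mutant ΔmrtX, which Congo red at 20–30 µg/mL inhibits more than its parent, even though calcofluor white and trypan blue reveal no EPS defect. Sparse growth can then pass for weak staining. For such a strain, you would use those other stains, after confirming that it grows comparably with and without them.

Your mutant, however, forms equally many colonies, of the same size, with and without Congo red, and its spots grow normally on the staining medium. Poor growth therefore cannot account for its color. Lacking an envelope protein does not by itself disqualify a strain from this assay.

Photograph the three strains on the same plate under even lighting, and score the mutant against both controls. Mention the normal growth in the legend, and keep the description qualitative. Record the result as weak Congo red staining, indicating reduced EPS.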